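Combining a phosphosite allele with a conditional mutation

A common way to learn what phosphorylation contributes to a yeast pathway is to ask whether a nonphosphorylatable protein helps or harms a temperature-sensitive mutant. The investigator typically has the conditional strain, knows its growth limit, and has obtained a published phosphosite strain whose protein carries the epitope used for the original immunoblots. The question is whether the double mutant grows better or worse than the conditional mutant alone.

Most people would cross the published strain and include a tagged wild type as a control. However, a tag can reverse the interaction. The allele net1-6cdk-TEV-9Myc reportedly worsens cdc15-2 and dbf2-2, while untagged net1-6cdk suppresses both. A tagged wild type cannot exclude this, because the tag may matter only on the mutant protein.

Rebuild the allele before crossing. Amplify the substituted region without the tag, insert a counterselectable cassette at the native locus of your wild type, and replace the cassette with the fragment. Use a diploid if disruption impairs growth. Sequence the entire gene to confirm every substitution and the native stop codon.

Then cross, germinate at 23°C and genotype the spores. Spot tenfold dilutions of several double mutants beside single-mutant siblings, below and above the conditional mutant's growth limit.

The evidence for reversal involves one allele and is partly unpublished, so it does not discredit tags generally. To check your own case, compare wild-type and mutant alleles, each with and without the tag.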